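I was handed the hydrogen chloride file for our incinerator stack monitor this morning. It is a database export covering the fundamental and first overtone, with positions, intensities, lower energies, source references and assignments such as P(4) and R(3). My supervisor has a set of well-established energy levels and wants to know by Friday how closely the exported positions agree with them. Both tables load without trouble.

I could join on assignments, but a swapped P and R would change upper J by two and make a good position look terrible. I don't know that this file has any, so I'll count them. I'll find each line in the parent list using only its lower-state assignment, wavenumber (±0.005 cm⁻¹) and intensity (within twofold), and then compare branches. Where they differ, whichever allowed established level matches E″ + ν decides. I'll correct those labels, keep the old ones, and make the requested comparison afterwards, with no wavenumber cutoff.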